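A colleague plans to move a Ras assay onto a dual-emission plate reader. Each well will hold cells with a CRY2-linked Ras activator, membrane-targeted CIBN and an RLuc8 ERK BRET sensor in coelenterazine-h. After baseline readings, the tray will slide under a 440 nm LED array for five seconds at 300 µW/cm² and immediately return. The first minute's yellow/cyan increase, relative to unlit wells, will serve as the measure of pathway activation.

The illumination needs changing. This exposure delivers 1.5 mJ/cm², enough at 440 nm to lower cyan luminescence and raise the sensor's ratio in cells that have no photoswitch. Reading with the LEDs off does not solve it, since emission needs up to two minutes to recover and the entire scoring window lies within that period. Unlit wells never experience the dimming, so the proposed comparison would credit it to Ras.

Fit a 490 nm array, filtered to reject 440 nm, and begin with a single 100 ms pulse at 55 µW/cm², measured at the wells. On a microscope, verify that this dose sends mCherry-tagged CRY2 to the membrane.

Then add wells containing sensor and substrate without CRY2, and put them through the same tray movement and pulse. Track each channel and the ratio from baseline to three minutes after exposure. If the ratio shifts, turn down the dose and recheck both these wells and recruitment. The assay should go forward at 490 nm once both checks pass.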